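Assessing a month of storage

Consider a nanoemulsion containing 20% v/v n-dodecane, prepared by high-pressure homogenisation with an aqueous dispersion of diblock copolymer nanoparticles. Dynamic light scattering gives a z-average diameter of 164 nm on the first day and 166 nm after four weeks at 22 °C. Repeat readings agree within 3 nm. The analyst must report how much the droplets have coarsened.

These readings leave the extent of coarsening undetermined. However repeatable it is, a z-average can remain level while dodecane ripening widens the size distribution. Measure fresh and weekly samples by analytical centrifugation, which separates the sizes that light scattering observes together. Overlay the volume-weighted cumulative distributions and compare their means, coarse tails and, above all, standard deviations, noting any second population. Count only changes that exceed the variation between replicates. Where light scattering is the only technique available, compare the starting and final polydispersities and report a clear rise as evidence of broadening.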